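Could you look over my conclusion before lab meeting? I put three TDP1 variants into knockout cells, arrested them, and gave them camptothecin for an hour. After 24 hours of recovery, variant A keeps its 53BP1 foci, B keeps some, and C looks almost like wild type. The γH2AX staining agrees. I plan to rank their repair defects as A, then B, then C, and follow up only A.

Both markers report one signaling pathway and can disappear in some genotypes while breaks remain, so C could be your worst variant. Such reversals are thinly documented, so test it directly. Run neutral comets on every line, especially C, including wild type and empty vector. Sample at washout and 24 hours, with foci at the same dose, in at least three independent experiments. Rank by treated minus vehicle mean tail moment at 24 hours, scoring apoptotic cells separately. Until then, say only that C clears its foci.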